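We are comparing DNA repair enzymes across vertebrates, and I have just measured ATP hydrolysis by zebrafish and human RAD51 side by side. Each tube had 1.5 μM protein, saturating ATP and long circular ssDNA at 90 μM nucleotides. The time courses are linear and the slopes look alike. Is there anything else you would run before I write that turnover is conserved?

Yes, vary the DNA. Human RAD51 slows once ssDNA exceeds its optimum, so your 60 nucleotides per protomer could hide a difference approaching twofold. Repeat both enzymes at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, changing nothing else. Compare their maxima, expecting the human one near 3, or 4.5 μM nucleotides. The fish enzyme may just plateau. If its maximum requires more DNA, recheck concentrations and test for weaker binding. A lower maximum at the same ratio points away from binding.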